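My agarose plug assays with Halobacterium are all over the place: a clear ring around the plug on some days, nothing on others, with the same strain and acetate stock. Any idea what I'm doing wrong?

The likeliest culprit is day-to-day variation in how well the cells swim. Halobacterium motility depends on culture age and declines with repeated passage. Pick from the edge of a soft agar swarm, harvest at the same mid to late log density each time, and handle gently. Look at a drop before every run, and keep the slide at about 37°C, since these slow swimmers do much worse in a cool room.

Next I'd check pH. Acetate acts as a repellent largely through its uncharged acid form, so a small pH shift changes the effective dose even with the same stock. Buffer the plug and cells identically, and measure pH in the full salt solution.

Then consider the chamber. Make plugs in the same basal salts as the cells, keep their volume and the spacer thickness fixed, and add cells promptly. Seal the edges, because evaporation drives flows that erase rings. These cells also respond to light and oxygen, so keep density constant, avoid bubbles and incubate in the dark.

To tell these apart, run acetate, plain buffer and a known repellent such as phenol side by side, photographing every 10 minutes for an hour. If both repellents fail, suspect the cells or chamber. If only acetate fails, suspect pH or dose. A ring around plain buffer points to oxygen or a salt mismatch.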